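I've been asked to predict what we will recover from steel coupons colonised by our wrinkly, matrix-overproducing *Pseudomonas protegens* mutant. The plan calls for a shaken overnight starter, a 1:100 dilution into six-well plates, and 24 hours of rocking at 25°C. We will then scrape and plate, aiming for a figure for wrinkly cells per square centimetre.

What catches my eye is that we choose the phenotype at the start and trust it many doublings later. If a phenotype slows its owner, even a few cells without it can become a large share by then. I remember that hamster cell stocks supposedly lacking a surface sugar can be overrun within weeks by cells that make it. Nobody knows where those come from, but a bulk binding measurement hides them completely.

My bulk measurement would be the total colony count. If matrix is expensive for this strain, low producers could multiply in the starter and lodge on the steel alongside the rest. I would then report too many wrinkly cells.

Can I rely on the surface to exclude them? It doesn't work for a *P. fluorescens wspF* mutant, whose bead harvest can be 20–40% smooth after an overnight and a 24-hour assay, probably through suppressors. With another species and material, I can only suspect a smooth minority, and can't borrow the percentage.

I'll set up three starters from separate wrinkly colonies and plate each after dispersal. I'll disperse the coupon harvests too, checking for clumps, since a wrinkly clump counts only once. For both stages I'll record smooth and wrinkly colonies against same-age parental plates, and calculate the requested density from the wrinkly ones.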